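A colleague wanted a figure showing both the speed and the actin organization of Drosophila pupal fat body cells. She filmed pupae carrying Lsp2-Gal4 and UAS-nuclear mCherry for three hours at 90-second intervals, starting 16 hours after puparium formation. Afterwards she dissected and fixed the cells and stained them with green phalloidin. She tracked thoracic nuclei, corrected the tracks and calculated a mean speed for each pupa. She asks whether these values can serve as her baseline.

They can. The question for a reviewer is whether anything was bound to actin as a label while the cells were moving.

That matters when a live reporter supplies the pictures. Under Lsp2-Gal4, Utrophin-GFP slows these cells and builds an abnormally dense meshwork. GMA-GFP disturbs their speed without that meshwork, so neither its appearance nor its history in this tissue vouches for it. For live actin movies, the choice would be LifeAct-GFP, which does not significantly alter speed.

Her phalloidin, however, went on after filming and fixation. It does stabilize filaments, but it cannot affect movement that has already been recorded. The living cells carried only the nuclear marker, which is the very condition against which a live reporter would be judged. She needs no additional genotype and no correction.

She should finish as planned, keeping tracks of at least 90 minutes, dividing each path length by its duration, and reporting the mean of the pupal averages with a confidence interval. The legend should give the body region and frame interval, since both affect the number.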